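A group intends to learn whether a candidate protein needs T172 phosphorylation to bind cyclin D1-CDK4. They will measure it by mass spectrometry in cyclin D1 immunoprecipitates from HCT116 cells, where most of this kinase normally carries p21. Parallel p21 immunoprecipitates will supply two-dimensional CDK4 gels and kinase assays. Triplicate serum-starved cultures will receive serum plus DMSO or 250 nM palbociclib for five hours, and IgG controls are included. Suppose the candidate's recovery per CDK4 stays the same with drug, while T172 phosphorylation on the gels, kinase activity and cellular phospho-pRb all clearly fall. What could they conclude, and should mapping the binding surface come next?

The candidate is measured in complexes captured through cyclin D1, whereas T172 phosphorylation is measured in complexes captured through p21. To infer independence from phosphorylation, I would need the modification to have fallen in the population that binds the candidate. Since most of the kinase normally carries p21, one precipitate looks like a fair proxy for the other, but that describes untreated cells and says nothing about which fraction the candidate occupies.

Palbociclib could break the correspondence. It binds CDK4 directly and can alter the balance between p21-bound and p21-free complexes, and it may stabilize phosphorylated kinase in the latter. Phosphorylation could therefore fall on the p21 gels while persisting in a pool that the cyclin D1 antibody recovers. A candidate that strictly requires phospho-T172 could then show unchanged recovery per CDK4.

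Do the other readouts close that gap? The kinase assay uses the same p21 precipitates, so it shares their blind spot. Cellular phospho-pRb should fall because the drug occupies the ATP site, whether or not T172 is phosphorylated. IgG controls address nonspecific recovery and triplicates address variability, but neither links the two populations.

Running the gels on cyclin D1 precipitates would help, although a partial decline would still be ambiguous. A scarce candidate could remain fully bound to the phosphorylated kinase that was left. Removing the phosphorylation site tests the requirement more directly, and is a small job compared with mapping a surface under the wrong assumption.

They could conclude only that the candidate's association with cyclin D1 complexes survives five hours of CDK4 inhibition. I would hold the mapping and first compare candidate recovery with tagged wild-type and T172A CDK4, precipitated through the tag and normalized to assembled cyclin D1-CDK4. If the mutant retains binding, phosphorylation is dispensable and mapping can proceed on that basis. If it assembles with cyclin D1 but loses the candidate, a requirement for T172 or its phosphate becomes the working model, and mapping should use phosphorylated kinase.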